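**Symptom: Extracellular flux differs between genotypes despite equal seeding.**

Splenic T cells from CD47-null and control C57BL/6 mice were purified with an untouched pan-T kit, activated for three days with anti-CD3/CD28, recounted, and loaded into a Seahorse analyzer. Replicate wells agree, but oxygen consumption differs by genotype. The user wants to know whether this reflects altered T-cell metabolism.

**Possible cause:** The instrument sums all cells. Immature NK cells negative for CD49b, CD11b and B220 escape cocktails targeting those markers. CD47-null preparations start with more, and their NK cells divide more during activation, so recounting cannot equalize composition.

**Action:** Stain both genotypes for CD3, CD4, CD8 and NK1.1 after purification and again on assay day. Compare live CD3−CD4−CD8−NK1.1+ frequencies. If they differ, sort CD4+ and CD8+ cells from both groups before activation. This remedy is unvalidated, so verify purity and see whether the respiratory difference persists.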